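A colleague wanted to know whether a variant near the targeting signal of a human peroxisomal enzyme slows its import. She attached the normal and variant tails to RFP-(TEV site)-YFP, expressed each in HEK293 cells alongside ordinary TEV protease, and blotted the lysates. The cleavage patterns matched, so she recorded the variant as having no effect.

She should first image where the released RFP sits, because cytosolic RFP marks cleavage before import and peroxisomal RFP marks import first. Her blot cannot separate these if protease enters attached to the reporter and cuts inside. That is probable in yeast, though less certain in human cells.

With reporter and protease expression matched, she should identify peroxisomes in confocal YFP images and compare background-subtracted ratios of peroxisomal to cytosolic mean RFP. Both reporters should be punctate without protease. If peroxisomal volume is comparable, a lower ratio for the variant indicates slower import despite the matching bands.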